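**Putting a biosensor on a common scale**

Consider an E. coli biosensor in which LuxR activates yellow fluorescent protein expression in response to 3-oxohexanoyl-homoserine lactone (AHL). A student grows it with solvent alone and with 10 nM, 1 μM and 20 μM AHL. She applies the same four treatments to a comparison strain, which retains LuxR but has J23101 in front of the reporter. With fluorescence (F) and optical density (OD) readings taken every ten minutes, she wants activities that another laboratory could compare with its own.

A standard is useful only if the treatment leaves it unchanged. Here that assumption is unsafe, because LuxR and AHL acting together can repress J23101. The loss is smaller at the two lower doses, but most of the activity may disappear at 20 μM. Since the effect is promoter-specific, it does not cancel in a ratio. A standard reduced to a quarter of its usual activity makes the sensor look four times too strong.

The student should subtract backgrounds, calculate S = (dF/dt)/OD, and average it over exponential growth. She then obtains Relative Promoter Units (RPU) with one denominator for all four treatments:

RPU = S(sensor at each dose)/S(J23101 with solvent alone)

Her report should specify that this reference contained LuxR but no AHL.

The other three comparison cultures serve only to reveal the repressed fraction, r = 1 − S(AHL)/S(solvent). She can establish specificity by checking that AHL spares both J23101 without LuxR and PlacIQ with LuxR. Such checks matter because the mechanism is unknown, the evidence covers few conditions, and repressed cultures can grow normally.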